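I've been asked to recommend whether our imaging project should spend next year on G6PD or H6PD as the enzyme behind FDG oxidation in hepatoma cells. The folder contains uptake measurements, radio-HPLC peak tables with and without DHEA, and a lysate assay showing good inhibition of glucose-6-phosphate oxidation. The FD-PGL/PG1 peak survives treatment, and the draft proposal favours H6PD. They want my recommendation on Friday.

These peaks arise when cells import FDG, phosphorylate it and oxidise some of the FDG-6-phosphate. Their size reflects supply and removal as well as enzyme activity, and a drug may act differently on the fluorinated substrate. DHEA and G6PDi-1 can even boost uptake and FD-PGL/PG1 in cells where the peak falls with G6PD knockdown and hardly responds to H6PD knockdown. So a surviving peak gives me no grounds for funding H6PD.

I'll make the decision conditional on depleting each enzyme separately. We'll blot for both near 72 hours, then label for an hour at 1 g/L glucose. For each culture I need FD-PGL/PG1 area over summed peak area, plus that fraction times uptake per cell. An enzyme earns the project only if losing it lowers the product.

I'll also request the missing lysate comparison, which is 30 mM FDG-6-phosphate and 0.6 mM NADP+, with and without DHEA, read at 340 nm.

Friday's memo will explain that reports conflict and this pattern is unconfirmed in animals, so our hepatoma cells need testing first.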